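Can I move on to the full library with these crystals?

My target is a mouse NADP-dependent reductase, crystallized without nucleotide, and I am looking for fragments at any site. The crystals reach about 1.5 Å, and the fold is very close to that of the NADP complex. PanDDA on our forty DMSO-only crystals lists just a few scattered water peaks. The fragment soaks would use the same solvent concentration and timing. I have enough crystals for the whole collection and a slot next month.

PanDDA events are departures from the average density of many crystals, so a screen works when the background is locally reproducible. Enzymes lacking their cofactor sometimes fail that requirement. The loops around the empty site vary from one crystal to another and generate masses of false events, even with excellent resolution and a familiar fold. Growing the crystals with saturating cofactor is then the remedy, provided you can spare its pocket.

Your DMSO-only run settles the matter here. Variable loops would have appeared as events returning to the same stretch of protein with no fragment present. You see only scattered waters, under the conditions you will actually use, so you have no reason to develop an NADP-bound form.

Go ahead with the crystals you have. Keep the soaking conditions unchanged, use a complete ground-state model, and include the solvent datasets in the analysis. When a convincing ligand has unexplained density beside it, look before discarding it, as fragments can stabilize real alternative conformations. Afterwards, assay the hits to learn which ones affect activity.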